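Neutrophil assays are meant to report how well an animal's white cells fight infection. In cattle blood, however, these cells start dying within hours, even under refrigeration. A morning sample processed that evening understates the defences of the cow that gave it.

Cell fractionation is meant to report where proteins reside. Yet the mitochondrial membrane protein MITOL can turn up in the soluble fraction, possibly because an enzyme goes on extracting it after the cells are broken. Both methods can end up describing what happened after sampling. Consider a case from protein engineering.

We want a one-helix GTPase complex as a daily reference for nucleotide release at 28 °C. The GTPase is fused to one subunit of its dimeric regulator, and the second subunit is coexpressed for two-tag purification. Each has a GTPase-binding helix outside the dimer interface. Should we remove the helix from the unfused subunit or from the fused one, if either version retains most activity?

A reference, like the blood, must last until it is read, and the unfused subunit, like MITOL, can leave its original place. Removing the fused subunit's helix can cause this departure after purification, because contacts with the GTPase help hold the assembly together. The escaped subunits form wild-type dimers, which may supply the missing activity. A decomposing reference could thus look sound.

Remove the unfused subunit's helix, since that version keeps the fused subunit's hold on the GTPase and is more likely to stay intact. Keep early, stoichiometric fractions from the second column, gel-filter cold, and confirm a single species of the correct mass by size exclusion with multiangle light scattering at 28 °C. Only then does normal activity show that your reference works without the deleted helix.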